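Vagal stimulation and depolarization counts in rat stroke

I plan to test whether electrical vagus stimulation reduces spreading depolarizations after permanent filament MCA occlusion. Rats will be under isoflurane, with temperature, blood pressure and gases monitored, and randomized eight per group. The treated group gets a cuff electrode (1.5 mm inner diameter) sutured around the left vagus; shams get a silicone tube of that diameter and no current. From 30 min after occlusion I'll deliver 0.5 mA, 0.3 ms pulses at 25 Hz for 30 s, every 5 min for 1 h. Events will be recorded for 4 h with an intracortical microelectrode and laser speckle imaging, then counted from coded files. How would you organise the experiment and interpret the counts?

I start with the nerve, because dissection and a tube could themselves stimulate or injure it. Both groups get that handling and an implant of the same bore, though, and 1.5 mm is loose around a rat vagus of roughly 0.5 mm. Handling discharges should fade within minutes. To hide a benefit, an unpowered tube would have to rival twelve trains of 750 pulses, which seems unlikely.

Next I follow the current. Some could shunt through fluid in that loose cuff, weakening the dose. I would keep the contacts against the nerve and the field free of pooled fluid, and look for a brief breathing or heart rate change during trains to confirm activation.

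Then I follow each depolarization from the ischaemic border to the count. A wave could bypass the microelectrode, or produce little flow change in severely ischaemic cortex. The two methods largely cover each other's gaps, provided the electrode sits in comparably perfused peri-infarct tissue in both groups. I would count a wave seen by both only once.

I would run it as planned, fitting the implants before occlusion, confirming a comparable flow drop, and keeping isoflurane equal. The first 30 minutes serve as baseline, and events from stimulation onset form the main count, compared as a rate ratio with an interval. Fewer events in treated rats would mean that electrical stimulation reduces depolarizations beyond any effect of surgery and implantation. Similar counts with confirmed activation would argue against a large effect, although eight per group could miss a modest one.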